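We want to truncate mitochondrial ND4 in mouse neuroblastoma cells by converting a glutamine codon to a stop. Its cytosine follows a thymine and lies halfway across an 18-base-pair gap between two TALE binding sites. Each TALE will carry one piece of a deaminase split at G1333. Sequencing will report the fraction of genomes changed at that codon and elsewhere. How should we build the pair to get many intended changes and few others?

Edited reads arise where the reassembled enzyme reaches a cytosine. The TALEs anchor its halves, so swapping them probably changes which strand it faces. Empirically, it favours the strand opposite the one recognized by the G1333-C TALE. Our glutamine cytosine is on the coding, light strand. Therefore, G1333-C goes on the heavy-strand TALE and G1333-N on the light-strand TALE. Few light-strand sites support this, so test the reciprocal.

Stray edits increase with enzyme abundance. Reducing expression through a 3′ ribozyme, T2A linkage or both can therefore bring them near background, though target editing needs rechecking.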